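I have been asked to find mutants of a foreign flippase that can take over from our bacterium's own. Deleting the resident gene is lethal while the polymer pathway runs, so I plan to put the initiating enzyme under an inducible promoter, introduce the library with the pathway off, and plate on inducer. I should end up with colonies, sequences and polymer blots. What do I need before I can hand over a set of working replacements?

My first instinct is to discard survivors that make no polymer, retransform the remaining alleles and call the job done. That deals with suppressors, but every test would still have pathway entry running from my inducible promoter. In serotype 2 pneumococcus, most Cps23BJ flippase variants that pass those checks with zinc-induced entry cannot support growth with native entry. I don't know what fraction I will lose, so every hit gets retested.

Could I just add more inducer? No. Native entry probably delivers more precursor than a weak variant can handle, but added metals or flippase expression could also be responsible. I need the real strain and medium.

So I'll build a strain with native entry and an inducible spare of the resident flippase, keeping the spare on while I put each variant at the native flippase locus. Then I'll spot dilutions on our working medium with and without inducer, alongside native and unmutated foreign flippase controls. Wherever I get uninduced growth, I'll delete the spare to rule out leakiness. I'll hand over only variants that still grow and make polymer.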